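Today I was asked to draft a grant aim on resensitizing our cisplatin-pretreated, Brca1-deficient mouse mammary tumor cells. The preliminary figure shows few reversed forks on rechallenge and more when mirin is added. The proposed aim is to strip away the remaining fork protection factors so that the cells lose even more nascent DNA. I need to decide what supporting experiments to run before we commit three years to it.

The aim assumes that these cells still reverse their forks and then degrade them. Our figure can't establish that. Mirin acts on the gap-forming pathway too, lowering visible gaps and possibly favoring reversal, so rescue could appear even if pretreated cells mostly reprime. We would then have few regressed arms to deprotect.

I need fibers first: IdU for 20 minutes, CldU with cisplatin for 60, and IdU lengths from two-color tracts only. Cells challenged without pretreatment should lose roughly a third of that length in a mirin-sensitive way.

Just as important is microscopy without the inhibitor in a Brca1-restored partner line, with and without pretreatment. Protection is intact there, so fewer reversed forks would suggest fewer formed. I'll replicate for a small effect and count internal gaps in both lines, backed by S1 digestion.

If pretreated cells show shortening that mirin rescues along with reversal, the aim stands. If they keep their tracts and gain gaps while the partner loses reversal, I'll build it around PRIMPOL, after checking that knockdown restores degradation. That check matters because few lines have been examined, and intact tracts exclude only extensive resection.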